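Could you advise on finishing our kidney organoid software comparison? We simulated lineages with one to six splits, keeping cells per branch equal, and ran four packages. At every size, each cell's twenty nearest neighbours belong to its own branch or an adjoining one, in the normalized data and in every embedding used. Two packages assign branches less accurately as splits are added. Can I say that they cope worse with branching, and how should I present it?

Your neighbour lists are the telling detail, because they never jump between unconnected branches, even at six splits. A downward curve becomes misleading when a simulator lets distant parts of larger trees drift together, creating false links that trip certain packages. Your data have no such links before or after embedding, so that explanation is ruled out. Go ahead with the ordinary presentation. Plot normalized mutual information between true and assigned branches against the number of splits, and state that those two packages handle increasing branching less well under your simulated conditions.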